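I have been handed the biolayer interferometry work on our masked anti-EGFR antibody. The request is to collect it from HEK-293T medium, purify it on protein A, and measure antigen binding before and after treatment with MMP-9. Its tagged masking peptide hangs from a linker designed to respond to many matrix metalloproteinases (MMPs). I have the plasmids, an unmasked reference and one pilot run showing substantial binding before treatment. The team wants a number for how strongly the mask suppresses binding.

A quick fit could badly understate the mask's strength, because I might be measuring antibody that was opened in the flask. My instrument is cell-free, but the protein spent days with HEK-293T, which expresses MMP-2, -11, -15, -16 and -17. That can be enough for nearly complete activation, and protein A captures cut and intact antibody alike.

First I'll blot the undigested material, looking for a smaller band lacking the mask tag. I'll also make a version with a 3C protease linker of equal length. If only the MMP version binds untreated, I'll suspect the cells.

Could I just culture with marimastat? I would expect some cutting to persist, which would still bias my number. I'd rather obtain a sequence-verified line lacking all five genes and confirm normal yields of unmasked antibody.

At matched sensor loading, I'll calculate leak as (undigested − mock)/(unmasked − mock). It should equal the 3C value, and digestion should restore binding. Labs disagree on this effect, and the thin evidence concerns membrane protein, so I need those checks for my secreted antibody.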